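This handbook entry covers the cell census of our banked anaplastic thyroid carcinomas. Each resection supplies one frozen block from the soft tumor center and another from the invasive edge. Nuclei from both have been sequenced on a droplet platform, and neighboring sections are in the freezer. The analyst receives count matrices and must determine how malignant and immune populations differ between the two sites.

1. Set the mitochondrial ceiling near 50%, calculated as 100 × mitochondrial UMIs / total UMIs. Cell death within these tumors can raise the fraction, so the customary 5% could erase most of a central block and distort the comparison.
2. Record what 5%, 10% and 20% would remove per block, to expose uneven losses.
3. Apply ambient correction, doublet removal and adjustable floors of about 500 UMIs and 300 genes, because debris still needs removing.
4. Cluster after SCTransform, regressing out mitochondrial percentage to limit its influence.
5. Subcluster any mitochondria-rich group and assess lineage, proliferation and inferred copy number, since it may hold much of the cancer.
6. Confirm RNA quality, ideally RIN 7 or higher, and stain neighboring sections for cleaved caspase-3. Nuclear isolation cannot have caused death seen in a section.
7. Keep populations these checks support. Discard low-complexity groups lacking a lineage, and tighten filtering if the signal tracks bad preparations.
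8. Compare center and edge both with and without the retained group, because the ceiling rests on limited precedent.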